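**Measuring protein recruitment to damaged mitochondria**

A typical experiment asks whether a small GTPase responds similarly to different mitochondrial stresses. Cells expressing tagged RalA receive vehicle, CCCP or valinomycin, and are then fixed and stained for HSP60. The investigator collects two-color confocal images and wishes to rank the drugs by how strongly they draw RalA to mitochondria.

Begin by plotting intensity across mitochondria for every drug. Ral tends to encircle them after valinomycin but forms adjacent puncta after CCCP, so an overlap ranking can confuse arrangement with amount. Adjacent protein escapes the mitochondrial mask, and dividing by a local background ring can make its arrival resemble departure.

Whenever peaks are displaced, assess nearness in all conditions. Segment both channels, measure distances from RalA objects to the closest mitochondrial edge, and compare them with random placements within the same region. Unchanged overlap alone never excludes relocalization.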